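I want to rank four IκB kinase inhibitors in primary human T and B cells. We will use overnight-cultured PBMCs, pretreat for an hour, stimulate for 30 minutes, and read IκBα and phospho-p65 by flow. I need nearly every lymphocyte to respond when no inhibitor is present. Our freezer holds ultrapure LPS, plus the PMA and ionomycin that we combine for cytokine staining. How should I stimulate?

Your existing recipe was built for a slow response involving several pathways, and this experiment reads a fast event in one. Recipes of that sort supply everything the final outcome demands, so they can overstate what any single pathway needs.

For cytokines, ionomycin contributes a calcium signal. For your readout, protein kinase C stimulation is probably enough to activate IκB kinase. If you assumed that PMA would leave many T cells silent, you would pass over the simpler stimulus, and introduce calcium signaling as another variable in your ranking. Ionomycin may alter the response, but you do not need it to recruit the population.

Use 50 nM PMA by itself for 30 minutes in a 37°C water bath. That activates NF-κB in essentially all T cells and B cells. Stop with ten volumes of fixative for 10 minutes at 37°C, permeabilize in methanol-based buffer on ice for 30 minutes, then block and stain, gating on CD3 and CD20. For each donor and lineage, measure inhibition across the window between vehicle and uninhibited PMA, after checking in a pilot that this window is wide enough. Should you extend the ranking to monocytes, give them 100 ng/mL ultrapure LPS, since PMA will provide no robust response to inhibit.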